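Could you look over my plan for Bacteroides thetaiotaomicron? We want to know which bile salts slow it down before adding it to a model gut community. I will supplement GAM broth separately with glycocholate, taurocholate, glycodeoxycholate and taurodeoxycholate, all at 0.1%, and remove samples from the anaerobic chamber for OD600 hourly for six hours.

What catches my eye is 0.1% glycodeoxycholate in GAM. That mixture can stiffen during incubation until you cannot sample it, which no blank will correct. Drop it to 0.05% for your six-hour run. Leave the other three at 0.1%, as even taurodeoxycholate, with the same steroid core, remains workable. To rank them fairly, also test each at about 1 mM. Support for this warning is slim, so do a full-length practice run with and without Bacteroides, tilting and pipetting hourly. Wherever broth thickens, disregard the readings and retest with less.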